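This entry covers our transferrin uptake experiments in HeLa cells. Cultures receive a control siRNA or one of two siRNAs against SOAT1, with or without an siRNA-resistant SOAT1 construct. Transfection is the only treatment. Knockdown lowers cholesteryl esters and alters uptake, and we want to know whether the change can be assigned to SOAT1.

1. Check how esterification was reduced. Avasimibe can also suppress glucosylceramide synthase, so experiments using it need ceramide and hexosylceramide measurements and comparisons with pactimibe and eliglustat. These cultures received no inhibitor, so the standard knockdown controls are enough.
2. Confirm SOAT1 depletion, lower esters and normal viability, because sick cells take up cargo poorly.
3. Compare both siRNAs with the control and rescue cultures, because an siRNA can silence unintended transcripts.
4. Attribute the change to SOAT1 if both siRNAs agree and the construct restores esters and uptake.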